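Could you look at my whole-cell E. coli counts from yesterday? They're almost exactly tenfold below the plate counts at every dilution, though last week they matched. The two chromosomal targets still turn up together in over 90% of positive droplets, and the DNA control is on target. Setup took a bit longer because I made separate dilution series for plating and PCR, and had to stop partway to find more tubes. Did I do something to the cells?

Your cells are probably fine. An almost exact tenfold gap at every dilution points to a dilution or calculation slip, most likely when you stopped for tubes. The linked targets argue against lysis before partitioning, the DNA control shows the PCR works, and cells that had merely died would still be counted by PCR.

I'd consider these in order:

1. The two series ended up one step apart. An extra early transfer in the PCR series, a skipped one in the plating series, or shifted labels would offset everything downstream. So would moving 10 µL instead of 100 µL once. If you still have the tubes, count them and check their labels and volumes.
2. A factor of ten went astray in the calculation. Compare yesterday's sheet with last week's, especially the volume plated, the dilution exponent and the template volume per reaction. Check this first, since it takes only minutes.
3. Cells settled or stuck to the replacement tubes. This is much less likely to give a neat, constant factor, but vortex before each transfer and go back to your usual tubes if the new ones were different.

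The quickest bench test is to run the same nominal dilution from both of yesterday's series in the digital PCR, provided they were kept cold. A tenfold difference confirms that the series diverged. If they agree, look at the plating volume and arithmetic. The culture's OD, compared with last week's, should tell you which count is the wrong one.

If the tubes are gone, repeat with a single series and take both the plating and PCR samples from the same tubes, rather than correcting yesterday's numbers by ten. Label and fill all the tubes first, and move each back a row after its transfer so that an interruption can't lose your place.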